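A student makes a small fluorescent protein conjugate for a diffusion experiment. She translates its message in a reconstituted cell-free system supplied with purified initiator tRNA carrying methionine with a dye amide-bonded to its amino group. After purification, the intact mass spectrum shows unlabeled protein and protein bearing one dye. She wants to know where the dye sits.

A one-label peak sums every form bearing one label: single = terminal + elsewhere. When finished proteins are treated with a reagent, even one favoring N-termini, the second term can be nonzero and varies with the protein–reagent pair. That is the reason for screening reagents and mapping sites.

Here the dye arrives already attached to the initiating methionine, and initiator tRNA delivers it only to the start of a chain. No reactive dye meets the side chains. Thus elsewhere = 0, and single = terminal. She can assign the dye to the N-terminus and proceed.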